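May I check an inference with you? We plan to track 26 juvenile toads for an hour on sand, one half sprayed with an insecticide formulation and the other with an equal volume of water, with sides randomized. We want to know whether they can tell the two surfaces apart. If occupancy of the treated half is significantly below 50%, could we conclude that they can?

Your window is short, and short windows undercount whatever is slow to appear. Some toads don't move during the first hour, so even intensive tracking can give an even split for a product avoided over a full day. That makes a null result inconclusive, and it might make your effect smaller than a day's recording would.

But you're supposing a positive result, and asking only whether they discriminate. With sides randomized, inactive animals can blur a preference but won't systematically create one, and nothing they do later can undo a distinction already made. Run the hour as planned. That outcome would support your conclusion.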